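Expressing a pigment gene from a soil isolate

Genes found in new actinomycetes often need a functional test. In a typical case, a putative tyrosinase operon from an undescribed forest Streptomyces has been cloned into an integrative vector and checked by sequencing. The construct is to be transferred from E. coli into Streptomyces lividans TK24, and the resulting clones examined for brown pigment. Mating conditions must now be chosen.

Use the standard mating on soy flour mannitol agar with 10 mM MgCl₂ and ET12567/pUZ8002 as donor. Screening casein starch agar and additional donors is warranted when the recipient is untested, since an unsuitable medium can prevent all recovery. Here only the cloned DNA comes from an unfamiliar organism. The recipient, TK24, conjugates readily under routine conditions. Plate heat-shocked spores with washed donor cells, incubate overnight at 30 °C, and overlay with nalidixic acid and the vector's selective antibiotic. Purify and verify several integrants, then compare their color with an empty-vector control.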